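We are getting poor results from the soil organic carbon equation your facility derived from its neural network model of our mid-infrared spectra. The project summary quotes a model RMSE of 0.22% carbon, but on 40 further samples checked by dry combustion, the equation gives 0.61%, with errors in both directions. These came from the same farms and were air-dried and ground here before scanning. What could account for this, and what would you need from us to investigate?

Our first suspicion is that 0.22% describes the network, and the equation lost accuracy when derived from it. Running both on your 40 spectra should separate the possibilities:

- If only the equation does badly, we need to refit it or correct how its preprocessing is applied. If it came from pykan, where identical reruns can give different equations, we would repeat the conversion and check each against the network's predictions.
- If both do badly and the spectra look typical, the original validation may have been optimistic. We would revalidate with whole fields held out and recalibrate.
- If the spectra look unusual, suspect grinding, residual moisture or instrument drift. Rescan five original samples, and redry and regrind five poor performers.

Please send the raw spectra, combustion results, sample locations, your calculation file with the exact equation, and preparation details for both batches, including any carbonate removal, since combustion otherwise measures total carbon. Meanwhile, use combustion for critical results.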